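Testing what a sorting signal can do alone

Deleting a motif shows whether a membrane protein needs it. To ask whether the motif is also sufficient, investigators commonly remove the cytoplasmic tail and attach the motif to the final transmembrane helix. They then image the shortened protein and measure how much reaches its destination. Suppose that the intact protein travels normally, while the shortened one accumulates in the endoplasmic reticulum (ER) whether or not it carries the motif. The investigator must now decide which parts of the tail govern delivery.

A quick verdict that the motif is inactive, or the deleted domain indispensable, may mistake a damaged membrane junction for missing sorting information. According to the positive-inside rule, lysines and arginines on the cytoplasmic side help position a transmembrane helix. A flush cut often discards them. When export needs both a seated helix and the motif, supplying either alone achieves little, and replacing the entire tail cannot reveal which part mattered.

Begin by marking the helix's cytoplasmic boundary and finding the first basic residues beyond it. If the construct retains them, turn to other folding or export defects. Otherwise, make the central comparison among four proteins: the bare truncation, one with the motif, one with the native basic residue, and one with both. Rescue confined to the fourth suggests that the junction concealed the motif's activity. Substitute a neutral residue to learn whether charge or spacing matters, and reserve amphipathic helices and lipid anchors for separate constructs.

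Label each protein with a small tag at the opposite terminus. A fluorescent protein fused at the cut may stabilize it and obscure retention.

Next, subtract background and calculate destination signal divided by whole-cell signal, averaging within each animal or independent culture. Include full-length, untargeted and ER-resident standards. Exceeding the ER standard supports escape, whereas specific targeting requires exceeding the untargeted one. Because this ratio cannot distinguish ER from adjacent plasma membrane, confirm the export of glycoproteins by endoglycosidase H resistance, with PNGase F showing complete deglycosylation.

Finally, repeat the measurements, standards included, without the endogenous protein. Much of an apparent rescue can disappear in its absence.

Support for this procedure comes from a single receptor, with incomplete rescue and anchoring inferred from localization. Treat it as an inexpensive control. Until it is done, describe retention as inconclusive about sufficiency and identify the lost residue as one possible explanation.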